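How can a bigger search database identify fewer peptides correctly? Each mass spectrum is awarded to its best-scoring sequence, and doubtful predictions of the right mass can take that award from the true one. Whenever places are limited, admitting more contenders can displace the one that matters.

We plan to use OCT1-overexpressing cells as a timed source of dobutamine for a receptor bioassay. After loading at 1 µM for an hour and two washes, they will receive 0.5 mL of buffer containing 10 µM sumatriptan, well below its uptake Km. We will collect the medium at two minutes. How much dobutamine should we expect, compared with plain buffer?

Both compounds call on one set of transporters, which take the place of the spectra. Sumatriptan is the extra contender, and probably competes after accumulating inside. Assuming that it drives exchange would overestimate the dose delivered.

Expect less dobutamine in the medium. With this pair, cells retain roughly twice as much by two minutes, although that does not mean release is exactly halved. The size is particular to this system, and low outside occupancy or unaffected uptake gives no assurance against it. Establish the dose as follows.

1. Lyse washed wells at time zero to measure the load.
2. Give matched wells buffer with or without sumatriptan.
3. Measure dobutamine in cells and medium at 30 seconds and two minutes.
4. Use the measured medium concentration, and omit sumatriptan if faster delivery is the aim.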